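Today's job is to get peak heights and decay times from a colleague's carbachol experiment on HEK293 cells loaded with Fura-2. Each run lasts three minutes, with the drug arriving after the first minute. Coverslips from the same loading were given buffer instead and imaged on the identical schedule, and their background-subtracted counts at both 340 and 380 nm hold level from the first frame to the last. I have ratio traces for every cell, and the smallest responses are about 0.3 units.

I'll subtract a constant baseline from each cell, using the mean of its first minute after dropping values more than two standard deviations out. That is all the preparation these traces need.

A constant would mislead me if the two signals were fading unequally, since the resting ratio would then creep underneath the response and alter its apparent recovery. In that case I would fit an exponential to the frames before the drug and divide out its projection. But the buffer coverslips had the same dye and the same light for the full three minutes, and neither signal moved. There is no fading to remove, and an extrapolated curve would only add uncertainty.

So I'll go straight on to finding each peak A and its time tp, and then fit A·exp[−(t − tp)/τ] to the falling phase. I'll look at the residuals and allow an added constant if a cell settles on a plateau. My colleague gets A, τ and the initial recovery rate, with a flag on long decays from dim cells, where noise can dominate.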